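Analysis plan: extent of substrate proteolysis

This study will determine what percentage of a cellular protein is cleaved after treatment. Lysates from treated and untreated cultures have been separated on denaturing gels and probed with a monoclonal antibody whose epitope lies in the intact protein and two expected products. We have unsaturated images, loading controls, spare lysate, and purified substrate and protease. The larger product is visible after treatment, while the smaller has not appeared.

Percentages will be reported only after calibration, because forms sharing an epitope can yield very different signals per molecule. Neither unsaturated imaging nor loading controls remove that bias. Evidence for it is qualitative and limited to one protein, so we will measure it locally.

1. We will digest purified substrate with tenfold steps of protease and identify the products by mass spectrometry.

2. Matched dilutions will be Coomassie-stained and blotted within both linear ranges. Each form's approximate response will be r = W/(C/M), with W the blot signal, C the stain signal for the same load, and M the sequence-calculated mass.

3. Digest added to already denatured lysate will establish detection limits and whether the responses hold there.

4. Experimental intensities I will become percentages of tracked forms through 100 × (I/r)/Σ(I/r), validated against a separate stained digest. If the responses agree within error, raw fractions will stand.

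5. The smaller product's absence will remain inconclusive unless a meaningful spike of it is detectable. If it barely registers, we will change antibodies or use targeted mass spectrometry.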